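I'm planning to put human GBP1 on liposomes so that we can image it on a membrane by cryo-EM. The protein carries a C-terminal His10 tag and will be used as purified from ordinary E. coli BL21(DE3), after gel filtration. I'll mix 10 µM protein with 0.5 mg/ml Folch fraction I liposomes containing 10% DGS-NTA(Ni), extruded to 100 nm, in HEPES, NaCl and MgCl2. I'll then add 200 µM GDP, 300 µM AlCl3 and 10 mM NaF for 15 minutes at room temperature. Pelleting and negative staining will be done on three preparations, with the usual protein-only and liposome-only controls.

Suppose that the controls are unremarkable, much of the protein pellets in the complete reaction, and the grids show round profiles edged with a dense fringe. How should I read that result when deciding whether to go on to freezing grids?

Your GBP1 will have no farnesyl group, because ordinary BL21(DE3) cannot add one. The His10 tag binding to nickel lipid takes its place, holding the protein by the same end as the natural anchor. With 10% DGS-NTA(Ni), I would expect ample recruitment.

The most tempting alternative reading is that the round profiles contain no membrane. Farnesylated GBP1 activated with GDP and aluminium fluoride can assemble by itself into particles with radiating subunits, which could both pellet and resemble small coated vesicles. However, that assembly depends on farnesyl tails gathering into a hydrophobic core. Your protein should dimerize, but it lacks the tails to build those particles, and the unremarkable protein-only control agrees.

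Ordinary aggregation or an aluminium precipitate could also bring protein down. Assuming your controls received the same activation mixture, either should have appeared without liposomes, and neither would readily produce a fringe around a round body. A rim of stain on collapsed vesicles is similarly unlikely, since it should also appear with liposomes alone.

What remains open is the state of the bound protein. The tag can bind nickel with or without nucleotide, so pelleting demonstrates recruitment without establishing that GBP1 has opened into its extended form. That is a question cryo-EM is well placed to answer. The closed molecule is roughly 13 nm long, whereas extended molecules standing on the bilayer should reach about twice as far, a difference you should be able to see in side views.

I would read the result, with high confidence, as GBP1 coating the liposomes through its engineered anchor. That is the specimen you set out to make, so go ahead and freeze grids.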